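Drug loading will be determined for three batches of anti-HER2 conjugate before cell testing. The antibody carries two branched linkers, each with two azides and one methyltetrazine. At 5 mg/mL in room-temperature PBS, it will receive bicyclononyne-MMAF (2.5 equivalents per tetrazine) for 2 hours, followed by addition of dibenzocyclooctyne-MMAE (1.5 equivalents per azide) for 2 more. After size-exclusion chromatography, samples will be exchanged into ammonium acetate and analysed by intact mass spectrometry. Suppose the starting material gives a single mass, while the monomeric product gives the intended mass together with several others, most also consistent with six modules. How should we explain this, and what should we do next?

A single starting mass argues against antibody heterogeneity, while incomplete conjugation would give fewer than six modules. Several six-module masses instead suggest that filled sites carry different proportions of the two drugs.

Bicyclononyne reacts with azides as well as tetrazines. At roughly 33 µM antibody, five equivalents are added and the tetrazines consume two, leaving about 100 µM reagent beside 133 µM azide. A rough rate constant of 0.1 per molar per second predicts that about 7% of azides react in two hours, affecting around a quarter of the antibodies. Competition then continues during the second step. Dibenzocyclooctyne, by contrast, is essentially unreactive towards methyltetrazine.

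The likeliest explanation is therefore MMAF occupying azide sites, giving the intended 4:2 MMAE:MMAF conjugate alongside 3:3, 2:4 and smaller amounts of further substitutions, which size exclusion cannot separate. Peaks should be spaced by the mass difference between the complete drug-linker modules. After that assignment is checked, the batches should be remade using trans-cyclooctene-MMAF for the tetrazine step. Alternatively, the azides can be saturated with dibenzocyclooctyne-MMAE first, with completion confirmed before bicyclononyne-MMAF is added. Cell testing should wait until intact mass confirms the 4:2 product.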